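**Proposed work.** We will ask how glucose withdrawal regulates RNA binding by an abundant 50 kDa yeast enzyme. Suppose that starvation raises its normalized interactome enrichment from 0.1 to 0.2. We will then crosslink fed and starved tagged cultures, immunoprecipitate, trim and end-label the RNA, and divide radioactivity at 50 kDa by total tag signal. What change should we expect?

**Colleague's comments.** Your measure assumes that the active members of a population resemble the majority. Wherever that assumption sets the counting window, activity among the exceptions disappears. Maps of parent-specific DNA methylation offer an example: real losses can fall in gaps between annotated regions, and go unscored.

You might see roughly a doubling if all copies bind alike. But if starvation expands a small binding population that runs away from 50 kDa, you could see nothing, and wrongly dismiss the regulation. There is too little precedent to say which is likelier.

I would survey the full lanes, then detect the tag on that same membrane, with exposures that bring up faint forms. Any UV-dependent label missing from an untagged control should be checked against those forms before being called a partner. Score each separately, since dividing by total protein understates labeling tenfold for a form that makes up a tenth. If a minor species explains the response, its amount and radioactivity should rise together, although a silent main band may still hold poorly labeled RNA.

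Starvation can also raise protease activity, and fragments made in the extract would appear without UV too. Before reporting a regulated subpopulation, especially below 50 kDa, exclude cleavage by incubating both lysates with and without inhibitors.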